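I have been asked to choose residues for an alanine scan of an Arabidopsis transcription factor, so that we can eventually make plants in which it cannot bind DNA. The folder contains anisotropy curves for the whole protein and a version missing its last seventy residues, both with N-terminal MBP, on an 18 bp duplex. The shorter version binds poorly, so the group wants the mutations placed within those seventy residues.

Before picking residues, I need to know that this region deserves them. MBP could be covering a second DNA contact that matters only once the tail is gone, so sharing the tag does not make the comparison fair. I will cleave and remove MBP from both proteins, then titrate them on 20, 40 and 60 bp duplexes, since a short probe can conceal a real contribution. At each length I will calculate KD(truncated)/KD(full-length). Either change could reverse the ranking. I will design the scan if the untagged truncation binds reproducibly worse, and screen at a length that shows it.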